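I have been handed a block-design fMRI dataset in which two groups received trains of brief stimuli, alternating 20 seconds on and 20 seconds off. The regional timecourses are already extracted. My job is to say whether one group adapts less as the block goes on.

What else could lower my plateau? Every stimulus leaves an undershoot, and these pile up beneath later responses. Groups with identical onsets and identical adaptation could still level off differently, so early minus late won't settle this.

I need three averages per person, at 4–6, 12–20 and 26–30 s from onset. The last captures the post-block dip. If onsets agree and the higher plateau comes with the shallower dip, I can't yet claim reduced adaptation. I'll see whether the gap survives in subgroups with matching dips. This explanation has only modest support, so I'll test it before assuming it.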